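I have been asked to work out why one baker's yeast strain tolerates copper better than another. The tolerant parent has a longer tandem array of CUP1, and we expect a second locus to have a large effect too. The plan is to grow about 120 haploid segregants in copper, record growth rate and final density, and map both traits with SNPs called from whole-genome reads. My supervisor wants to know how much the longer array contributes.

A SNP beside CUP1 tells me which parent supplied that region, but my question is about the number of repeats. Those come apart at plasmepsin II/III in malaria parasites, where offspring often carry fewer copies than their markers imply and scans can miss a real effect. That doesn't establish the same behavior in my yeast, but I will have the reads, so counting is nearly free.

For every segregant, I'll divide depth over the repeat unit by depth in the unique flanks, using a reference with just one unit. Plotting those counts by flanking haplotype will show what the SNP represents.

Next I'll tabulate counts against genotype at the strongest other locus, watching for thin groups. Within each genotype I'll fit growth against copies and get a slope and confidence interval, keeping rate and density separate.

If counts are uniform within each haplotype and differ between the two, I'll report the ordinary marker estimate. If they spread out, I'll give my supervisor the per-copy slopes.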